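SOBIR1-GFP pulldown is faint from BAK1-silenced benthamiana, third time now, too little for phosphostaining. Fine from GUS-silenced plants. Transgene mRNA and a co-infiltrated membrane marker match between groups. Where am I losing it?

Probably in the leaf, before you grind it. Silencing BAK1 can lower SOBIR1 protein, even though inactivating SOBIR1's own kinase raises it. Matching mRNA and marker argue against poor transformation or general membrane loss, so reduced stability is likely, though unproven. Poor solubilisation or proteolysis in the extract comes next.

To check, run an anti-GFP blot of both groups, comparing tissue ground straight into SDS buffer with the cleared input, pellet, unbound fraction and beads. If the silenced direct extract is already fainter, the protein isn't accumulating. If neither shows a band, compare pulldowns from equal total protein. If they match, follow the loss: signal in the pellet calls for more detergent, free GFP appearing during handling for fresh protease inhibitors and a one-hour cold incubation, and unbound signal for more beads.

For phosphostaining, I would switch to unsilenced plants, especially as weaker signalling after silencing could simply reflect less SOBIR1. Co-express SOBIR1 with GUS, untagged wild-type BAK1, or dominant-negative BAK1 D416N (kinase-dead) or C408Y (immune-impaired), at OD600 0.5 each and P19 at 1. Harvest at about 40 hours, before collapse, and check that SOBIR1 levels are comparable. Keep phosphatase inhibitors in and normalise the phosphostain to a total protein stain of the same band. Kinase-dead SOBIR1 gives you the background.

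If you need the silenced plants, pool three to five times more tissue onto the same bead volume, include P19 in both groups, compare harvests at 24 and 40 hours, and load equal SOBIR1 by diluting the control. If that still falls short, try a Phos-tag anti-GFP blot, which needs less protein. Reduced accumulation may be a result in itself, especially if silencing-resistant BAK1 restores it.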